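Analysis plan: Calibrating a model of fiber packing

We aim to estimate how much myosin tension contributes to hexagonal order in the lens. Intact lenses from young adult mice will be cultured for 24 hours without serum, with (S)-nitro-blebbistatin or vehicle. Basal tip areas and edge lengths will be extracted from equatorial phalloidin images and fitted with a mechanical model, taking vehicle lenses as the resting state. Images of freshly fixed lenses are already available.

Fit the model to lenses maintained in about 1 ng/mL FGF2. Explant differentiation doses are unsuitable because even 5–25 ng/mL compacts tips and further suppresses protrusions, which the model could misread as resting tension. Leaving FGF2 out deforms the hexagons. Use 40 µM nitro-blebbistatin, as 50 µM produces abnormal fibers.

These values have mainly qualitative support. Before fitting, register vehicle and fresh images at the fulcrum and require similar hexagons and posterior lamellipodia. Otherwise, test 0, 0.5, 1 and 5 ng/mL and repeat at the closest dose.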